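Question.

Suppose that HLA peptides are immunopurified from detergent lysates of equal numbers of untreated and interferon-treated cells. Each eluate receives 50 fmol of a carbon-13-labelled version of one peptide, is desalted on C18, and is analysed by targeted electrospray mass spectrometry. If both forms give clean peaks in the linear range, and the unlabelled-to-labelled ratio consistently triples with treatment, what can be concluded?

Model answer. The peptides reach a sensitive reaction along with remnants of their preparation. This recalls nanopore library construction, where extra DNA extract can worsen the library, probably because its buffer is inhibitory. In HLA work, C18 can lose hydrophilic peptides and carry over detergents that probably suppress ionisation, which is the reason for hydrophilic interaction cleanup.

To distort a ratio, however, these effects must treat its two terms differently. The labelled peptide enters before desalting, has the same chemistry, and reaches the spray at the same moment as its natural partner. Both suffer equal fractional losses, as isotope dilution requires.

The treated eluates therefore contain about three times as much of this peptide. Keep the C18 step, and multiply each ratio by 50 fmol to report the amount.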